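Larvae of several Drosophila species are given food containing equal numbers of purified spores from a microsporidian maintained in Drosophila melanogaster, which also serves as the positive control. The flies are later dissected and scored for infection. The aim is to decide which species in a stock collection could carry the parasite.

Infection depends on both host susceptibility and spore condition. If D spores act independently, each succeeding with probability p, the infected fraction is 1 − exp(−Dp). Suppose storage at −80°C lowers p. Where Dp is large, infection stays common, and the control passes. Where Dp is small, infection can become undetectable. Therefore, before calling any species uninfected, expose it to never-frozen spores purified that day. Evidence for such loss is scant and comes from nematodes, so check by testing one preparation fresh and after storage on your least susceptible fly host.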